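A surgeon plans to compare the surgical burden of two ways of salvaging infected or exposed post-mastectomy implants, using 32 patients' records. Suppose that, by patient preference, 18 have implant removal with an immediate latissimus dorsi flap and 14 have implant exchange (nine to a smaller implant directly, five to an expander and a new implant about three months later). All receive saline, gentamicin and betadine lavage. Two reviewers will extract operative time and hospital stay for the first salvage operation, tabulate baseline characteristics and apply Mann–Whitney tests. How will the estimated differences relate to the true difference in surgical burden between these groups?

Surgical burden accumulates over every operation and admission needed to complete a salvage. A latissimus dorsi flap concentrates much of that work in one long procedure. Exchange through an expander divides it between two, because the expander must later be replaced with an implant.

Recording only the first operation therefore leaves out a planned second procedure for five of the 14 exchange patients, about 36%, while no equivalent stage is planned for the flap group. If that procedure takes roughly one to two hours and up to two hospital days, the exchange group's mean is understated by roughly 20 to 45 minutes and up to 0.7 days. Five extra anaesthetics also go uncounted, and the ranks used by the Mann–Whitney tests may shift.

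The estimates will probably show shorter operations and stays with exchange, but will overstate its advantage in planned total burden. Exchange may still come out ahead, since flap surgery is considerably longer. Unplanned surgery could move the gap further in either direction, through recurrent infection and implant loss after exchange or donor-site problems and revisions after a flap. The shared lavage and baseline table cannot correct for operations that were never counted.

The reviewers should total operations, theatre time and hospital days per patient over a common follow-up, such as 12 months, including planned stages and complications. First-operation figures can be reported separately under that name.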